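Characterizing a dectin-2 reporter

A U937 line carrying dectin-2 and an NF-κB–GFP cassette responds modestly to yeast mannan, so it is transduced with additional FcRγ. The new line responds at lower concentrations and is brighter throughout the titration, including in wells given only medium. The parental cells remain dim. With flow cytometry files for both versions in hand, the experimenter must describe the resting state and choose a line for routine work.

Medium-only wells cannot be assumed to be resting. Mammalian cells carry high-mannose glycans that dectin-2 binds, and extra FcRγ can turn this weak recognition into visible GFP.

After confirming that the baseline requires the receptor, grow cells in 25 mM mannose, 25 mM galactose or plain medium. Allow about 48 hours, because existing GFP clears slowly, then measure after a 16-hour mock stimulation. A drop with mannose alone supports self-recognition, provided mannose spares an unrelated response such as that of dectin-1. Any remainder could be incomplete competition, old GFP or spontaneous signaling. This interpretation rests on one engineered line, and the test cannot separate cellular from serum glycans.

Brightness and a low EC50 are also poor grounds for choosing a line, since added cell-to-cell scatter can make doses harder to distinguish. Bin single-cell fluorescence and calculate I = H(dose) + H(GFP) − H(dose, GFP), with H = −Σp log₂p. Maximize I over dose probabilities, repeat at several sample sizes N, and extrapolate to 1/N = 0. For discriminating doses, prefer the line with the higher resulting capacity.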